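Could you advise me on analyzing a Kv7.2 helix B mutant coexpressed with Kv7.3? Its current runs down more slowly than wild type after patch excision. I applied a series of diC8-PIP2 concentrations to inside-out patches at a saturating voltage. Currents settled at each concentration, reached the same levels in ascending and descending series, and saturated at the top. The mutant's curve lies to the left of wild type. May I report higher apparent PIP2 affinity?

Yes, provided the shift exceeds its uncertainty. Affinity rankings can reverse when they are inferred from resistance to depletion, because a channel that exchanges PIP2 slowly can retain current despite needing more lipid. Your currents settled to the same values from both directions, so you measured the PIP2 requirement at equilibrium.

Go ahead with the standard analysis. Fit each patch to I/Imax = C^n / (EC50^n + C^n), where C is the diC8-PIP2 concentration and n is the Hill coefficient. Compare log EC50 between constructs, with patches as replicates, and report a lower EC50 as higher apparent affinity.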